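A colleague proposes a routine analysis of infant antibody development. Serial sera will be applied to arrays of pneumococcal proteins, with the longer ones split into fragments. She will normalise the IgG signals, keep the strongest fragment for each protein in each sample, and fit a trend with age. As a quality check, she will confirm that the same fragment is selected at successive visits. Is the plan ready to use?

The scoring needs revising. A protein's strongest fragment sometimes stays high throughout infancy while responses to its other fragments change. Her score would show no trend, and her quality check would pass. Most pneumococcal antigens have fragments that move together, but ZmpB shows exactly this pattern in heavily colonised children, and even its mean is dominated by the steady region.

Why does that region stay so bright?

The cause is unknown. The spot may saturate the assay, or antibody may truly remain abundant as the infant's own early response replaces maternal IgG. Unrelated human monoclonal IgGs show no detectable binding to it, which favours specific recognition but does not rule out weak nonspecific capture. Under any of these explanations, the maximum conceals the other fragments.

She should graph each fragment's normalised log signal by age before fitting anything. She can keep her score where the lines run together, and use the responding fragment where only one moves. Where the top line is flat and others change, she should fit and report the dominant region and the rest separately.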